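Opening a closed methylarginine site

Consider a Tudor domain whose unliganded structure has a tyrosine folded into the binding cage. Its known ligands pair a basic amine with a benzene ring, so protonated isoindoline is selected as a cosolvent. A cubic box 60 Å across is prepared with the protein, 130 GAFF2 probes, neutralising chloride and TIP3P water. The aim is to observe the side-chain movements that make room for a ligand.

This box holds aromatic rings at roughly 1 M. Despite their positive charge, they can stack and deprive the cage of free probes. Run a pilot and inspect the ring-centre radial distribution. If persistent stacks produce a tall peak at 3.5–6 Å, place a neutral dummy atom at each aromatic centroid. Assign a Lennard-Jones interaction between dummies only, with Rmin = 12 Å and ε = 0.0001 kcal/mol, explicitly zeroing their cross terms. Experience with this correction is narrow, so confirm that the peak disappears before interpreting cage motion.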